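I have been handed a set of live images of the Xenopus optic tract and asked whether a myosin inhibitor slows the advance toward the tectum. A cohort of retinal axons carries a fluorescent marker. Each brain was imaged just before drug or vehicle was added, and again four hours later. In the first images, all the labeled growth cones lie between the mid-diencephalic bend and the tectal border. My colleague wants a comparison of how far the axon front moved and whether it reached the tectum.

A quick verdict of normal growth would be wrong if some axons had stopped at the bend while the leaders went on to set the position of the front. That risk arises when a treatment acts on axons that still have the choice point ahead of them. Here, every labeled growth cone was already past it when the drug went in. None of these axons could have been held there by the inhibitor, and any younger, unlabeled ones contribute nothing to my images. I will use the requested scores.

I will hide the treatment labels, align each pair of images on anatomical landmarks, and apply one rule for identifying the front. Its displacement along the tract, divided by four hours, gives an average rate of advance for each brain. I will also record tectal arrival and check that the groups started at similar distances from the border, since axons normally slow near their target. Then I will compare drug with vehicle, using brains as replicates, and report the result as advance of the front.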